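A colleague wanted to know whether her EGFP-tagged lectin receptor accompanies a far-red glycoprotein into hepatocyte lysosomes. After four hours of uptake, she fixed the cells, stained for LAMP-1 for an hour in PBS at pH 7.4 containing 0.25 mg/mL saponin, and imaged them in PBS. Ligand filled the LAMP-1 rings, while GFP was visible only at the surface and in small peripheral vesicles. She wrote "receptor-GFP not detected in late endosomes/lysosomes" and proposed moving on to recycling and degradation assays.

Her wording is right, and she can move on. Missing GFP can mislead when cells are imaged alive, or fixed without permeabilization. Acid suppresses EGFP fluorescence, and the tag can remain hidden even after fixation and neutral storage, although residual acidity has not been proved responsible. Her cells, however, spent an hour in saponin at pH 7.4 and were imaged in neutral buffer. Their compartments were already open to that buffer, so another detergent treatment would add nothing.

She should finish the analysis in the ordinary way.

1. Outline the compartments using LAMP-1 alone, and measure background-subtracted GFP and ligand within them. Keep calling them late endosomes/lysosomes, because the marker labels both.
2. Compare those values with untransfected and no-ligand cells, using the same acquisition and display settings. These controls establish the autofluorescence level and the receptor's resting distribution.
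3. Repeat the uptake with lysosomal protease inhibitors and a vehicle control. Green signal that accumulates with inhibitors would support delivery followed by digestion.
4. Stain with an antibody against the receptor itself, since the receptor and its tag need not survive equally well.
5. Follow total receptor over 24 hours by immunoblotting. A decline would support degradation, although a steady level would not exclude some delivery.
6. Run the proposed recycling assay to see directly whether internalized receptor returns to the surface.

If the receptor remains undetectable in these compartments with both inhibitors and antibody, and it reappears at the surface, she can reasonably conclude that it separates from its cargo and recycles. Until then, "not detected" says just what the images support. Her figure legend should give the staining buffer so that readers know the cells were permeabilized.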